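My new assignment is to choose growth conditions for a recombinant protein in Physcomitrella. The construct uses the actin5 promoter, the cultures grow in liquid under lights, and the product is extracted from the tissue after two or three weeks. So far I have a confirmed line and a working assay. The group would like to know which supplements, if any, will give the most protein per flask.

My instinct is to feed them sugar, but 1% glucose or sucrose could forfeit most of the product by harvest, and glucose is unlikely to buy useful biomass. Sugar mimics auxin in inducing caulonema without sharing its benefit, so I should try the hormone itself.

I will use sugar-free Knop medium, giving three cultures 10 µM 1-naphthaleneacetic acid and leaving three untreated. I will compare product per gram multiplied by fresh weight right up to harvest. The evidence is narrow, so any check of sugar needs sugar-free controls for that entire period.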